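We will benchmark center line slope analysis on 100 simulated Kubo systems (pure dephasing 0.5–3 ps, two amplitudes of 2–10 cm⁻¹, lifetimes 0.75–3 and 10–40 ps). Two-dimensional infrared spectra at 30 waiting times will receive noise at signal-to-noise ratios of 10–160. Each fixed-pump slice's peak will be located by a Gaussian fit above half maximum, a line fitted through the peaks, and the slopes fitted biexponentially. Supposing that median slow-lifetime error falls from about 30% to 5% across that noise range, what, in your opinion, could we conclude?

Your slope responds to how far each slice's maximum moves as the pump frequency changes, and the lifetimes come from how that slope decays with waiting time. If there were no slow spectral diffusion, the slope would settle to zero once the fast component had gone, and the fitted slow lifetimes would scatter without tracking any input. Since you know the inputs, recovery to 5% is meaningful evidence that the method follows the intended dynamics.

I would consider whether the Gaussian fit could create or hide a shift, because dephasing of 0.5–3 ps gives the slices appreciable Lorentzian character. However, a symmetric function fitted to the top of a symmetric peak finds the right centre even when its shape is wrong. Bias requires asymmetry, such as skew in off-centre slices or overlap with an excited-state band, and fitting only above half maximum limits both. Moreover, an error that rescales all slopes equally changes the amplitudes and leaves the lifetimes alone. To explain a 30% lifetime error, the bias would have to vary substantially with waiting time, and it would persist in your cleanest spectra. Your 5% result leaves little room for that in a typical system.

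The two decays could also trade off in the biexponential fit, but they are usually separated by about tenfold, so this should mainly affect systems with a weak slow component. That is part of the performance you are measuring.

You could conclude that this procedure recovers the slow lifetime well at high signal-to-noise ratio, with a median error of about 5% at 160, and that noise is the main cause of the roughly sixfold larger error at 10. The Gaussian peak fit does not undermine that reading. The conclusion applies to typical Kubo systems within your simulated ranges, while the accuracy of the fast lifetime and amplitudes needs its own figures.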